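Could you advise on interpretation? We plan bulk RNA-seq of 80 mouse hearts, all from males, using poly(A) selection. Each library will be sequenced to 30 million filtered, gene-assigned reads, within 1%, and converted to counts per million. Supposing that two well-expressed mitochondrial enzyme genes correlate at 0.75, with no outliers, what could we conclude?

Your two genes share a denominator, and division can manufacture agreement when measurements don't follow that denominator as assumed. Many genes' counts aren't proportional to library size. Where depth varies, global scaling can therefore leave trends that create or hide strong correlations, which is why one would normally test each gene and correct any dependence.

For that to happen, though, the denominator has to vary. Yours will be practically constant, so you are dividing every sample by the same number and leaving the correlation essentially untouched. Use the logged counts per million and report the coefficient with its confidence interval. You could conclude that the transcripts covary across these hearts, without claiming that either regulates the other.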